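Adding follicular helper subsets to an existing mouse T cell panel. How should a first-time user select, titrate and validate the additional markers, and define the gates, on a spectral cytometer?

Add CXCR5, PD-1, Bcl6 and Foxp3, assuming you already have viability, CD3, CD4, CD44 and CD62L. Include CD19 or B220 for exclusion, because B cells stuck to T cells mimic Tfh. ICOS is a useful extra, and CXCR3 helps if you want Th1-like Tfh.

Give CXCR5 and Bcl6 your brightest available fluorophores, for example BV421 for CXCR5 (clone L138D7) and PE or Alexa Fluor 647 for Bcl6 (K112-91). PD-1 (29F.1A12) and Foxp3 (FJK-16s) are more forgiving. Check similarity indices and the spreading matrix so that bright existing markers don't obscure the dim ones.

Titrate on tissue containing Tfh, such as spleen seven days after sheep red cell immunization, or Peyer's patches, which need no immunization. Run six twofold dilutions from twice the recommended amount under your final staining conditions, and choose the lowest concentration giving a near-maximal stain index. After Fc block, surface stain for 30 minutes at room temperature, including Brilliant Stain Buffer if using multiple polymer dyes. Fix with a Foxp3 kit and stain intracellularly for an hour. If CXCR5 stays dim, try biotinylated antibody with streptavidin.

Single-stain references must be at least as bright as the samples, identically fixed, and from the same tandem lots. Include unstained cells from each tissue for autofluorescence. Validate with fluorescence-minus-one controls for the new markers, compare naive with immunized mice, and run the old and expanded panels side by side to confirm that existing frequencies hold. Skewed negative populations usually point to a poor reference.

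Gate live, single, B-lineage-negative CD4 T cells, then CD44hi cells, and split by Foxp3. Among Foxp3-negative cells, intermediate CXCR5 and PD-1 define Tfh, and high levels of both mark candidate GC-Tfh. Foxp3+ CXCR5+ PD-1+ cells are Tfr. Expression is continuous, so use naive CD4 cells and B cells as internal negative and positive CXCR5 references, and hold gates constant across groups.

Before germinal centers form, cells can reach the high gate with only intermediate Bcl6. This may vary by model, so before calling them GC-Tfh, check that their Bcl6 fluorescence intensity clearly exceeds the intermediate gate's (percent positive hides the difference) and that Bcl6+ germinal center B cells are present.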